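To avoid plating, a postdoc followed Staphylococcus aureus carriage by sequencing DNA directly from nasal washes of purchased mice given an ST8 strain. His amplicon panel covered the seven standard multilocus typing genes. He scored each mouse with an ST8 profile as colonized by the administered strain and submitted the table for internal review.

The table shows ST8 DNA of unconfirmed origin. Commercial mice can have resident ST8 S. aureus and may retain only that strain after dosing. It reads identically at these seven genes at any sequencing depth, so complete failure could score as complete success.

He should retest the stored DNA and stock with a validated strain-specific marker and count only confirmed animals. In future, he should culture nasal and fecal samples from each shipment before inoculation, separate carrier cages, and add spa or another target shown to distinguish the stock from those residents.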